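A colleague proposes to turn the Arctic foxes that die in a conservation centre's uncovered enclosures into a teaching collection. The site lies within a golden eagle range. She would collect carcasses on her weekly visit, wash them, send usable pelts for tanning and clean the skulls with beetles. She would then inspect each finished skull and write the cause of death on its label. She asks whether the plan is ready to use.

The examination needs to move to the beginning. Among captive Arctic foxes killed by golden eagles, some have an unpierced skull and punctures across the back of the neck and shoulders. Some have feathers in the mouth, even when the body is almost gone. Washing, tanning and cleaning can destroy this evidence, leaving a perfect skull with the wrong label. I recommend the following order.

1. Have the keepers retrieve each carcass on discovery and store it unwashed. A weekly round is too slow when most of a fox can be consumed in roughly four hours. They should also record tracks and keep any camera images.

2. Write down whether the jaws are closed, then ease them open. Put any feathers in an envelope bearing the specimen number and have them identified.

3. Check the skull. While removing the pelt, examine the nape and shoulders from the inside, and photograph holes and the trauma around them. Talons used in the kill are the likely source of such punctures. Do this even for remains too damaged to tan.

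4. Decide the cause from wounds, tracks and images. Do not exclude an eagle because the mouth is empty or a stripped body is unmarked. Record cut ribs as possible feeding damage only.

5. List feathers as an observation to pursue. They could reflect a bite at the attacker, but they could equally have arrived during feeding, so they cannot justify the label on their own.

The collection could also test their usefulness. She would need stored carcasses with independently known causes, including both eagle kills and foxes that eagles merely fed on. If eagle feathers turn up only in the kills, they can serve as supporting evidence. Otherwise, or without both groups, they remain just a clue.

I would approve the plan once these steps come before any washing.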